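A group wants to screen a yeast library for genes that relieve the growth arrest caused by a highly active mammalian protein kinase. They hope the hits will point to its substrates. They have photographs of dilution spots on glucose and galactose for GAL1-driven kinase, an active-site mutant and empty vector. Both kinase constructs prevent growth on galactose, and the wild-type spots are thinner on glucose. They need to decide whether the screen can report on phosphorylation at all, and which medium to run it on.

The screen needs a condition where inhibition depends on catalysis, and a simple model shows where to look.

Let E be enzyme abundance and a its activity per molecule. Suppose growth fails once aE exceeds a threshold T. The mutant retains a fraction r of that activity, so it inhibits when raE exceeds T. The strains therefore differ only when

T/a < E < T/(ra).

For a potent enzyme, T/a is tiny, and GAL1 leak on glucose can fall inside this window. Galactose raises E by orders of magnitude and can overshoot it. Equal arrest on galactose is thus possible even when all inhibition is catalytic, and treating glucose as a loading control discards the informative comparison.

To locate the window, proceed as follows.

1. Grow fresh, independent transformants in selective glucose, noting small or scarce wild-type colonies. Avoid raffinose, which relieves repression and may enrich spontaneous suppressors.
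2. Set cultures to an OD600 of 1.0, dilute fivefold, and spot 4 µL of each strain on both selective media. Allow three to five days at 30°C.
3. Score glucose first, then galactose, each against its own vector row. A separation of k spots means about 5^k-fold.
4. Choose the medium where the mutant grows and wild type is inhibited. If both fail on glucose, E is too high, so reduce copy number or promoter strength. If both grow on glucose and fail on galactose, search between them with a titratable promoter.
5. Verify mutant protein after a short induction. Test whether r exceeds zero in vitro, or see whether a second active-site substitution restores galactose growth at similar abundance.

The model has only narrow, qualitative support and omits noncatalytic harm from overexpression, which is why the last step matters.

If the thin glucose spots reproduce, the screen is justified at low expression, provided rescued colonies stand out from the background. Screening on galactose could miss real hits, because partial relief would leave activity far above T.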